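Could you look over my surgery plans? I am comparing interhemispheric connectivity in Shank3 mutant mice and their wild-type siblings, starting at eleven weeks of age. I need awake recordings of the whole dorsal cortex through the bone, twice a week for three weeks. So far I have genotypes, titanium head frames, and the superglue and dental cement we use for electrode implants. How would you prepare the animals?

Keep those adhesives for securing the frame, and buy NOA61 optical adhesive for the viewing area. Superglue and cement harden while you work, often preserving bubbles or drying blemishes, and each blemish also ruins the correlation with the opposite hemisphere. NOA61 waits for UV light, so you get to fix mistakes.

Attach the frame to clean, dry skull and give it ten minutes. Put a small bubble-free drop of NOA61 in the middle, lay on a 10 mm coverslip, and top up from the sides. Now take your time at the microscope, and get every last bubble out. Protect the eyes and illuminate just until solid, as curing produces heat. Try two to five minutes at 310–330 nm on a spare drop first. Cap the glass before cementing.

Don't bother with clearing agents. EDTA does not noticeably reveal more vessels, and urea with detergent looks beautiful initially but usually degrades within weeks.

Not every lab finds NOA61 better, so photograph a few pilot windows weekly. Mask any blocked spot on both sides before comparing genotypes.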